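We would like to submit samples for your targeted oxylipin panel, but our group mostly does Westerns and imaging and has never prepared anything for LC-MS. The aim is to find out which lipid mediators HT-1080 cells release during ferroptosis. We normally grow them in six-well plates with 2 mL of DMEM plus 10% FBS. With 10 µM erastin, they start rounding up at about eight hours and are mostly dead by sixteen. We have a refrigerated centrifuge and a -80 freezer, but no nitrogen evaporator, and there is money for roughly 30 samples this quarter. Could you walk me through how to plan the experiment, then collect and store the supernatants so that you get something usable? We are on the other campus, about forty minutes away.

I'd run vehicle, erastin, 1 µM ferrostatin-1, and both together at six and ten hours, in three independent experiments. Ferrostatin can lower basal prostaglandin release, so judge rescue against ferrostatin alone. That leaves six samples for cell-free medium blanks, incubated alongside, and a pilot, which you should send first to check sensitivity.

Serum contains oxylipins, so treat in phenol red-free medium with 1% FBS, rechecking death timing beforehand. Count a lipid as released only if it exceeds both vehicle and blank, since dying cells may simply stop consuming it. Use 1 mL per well, pool two wells per sample, and measure cell number and death in parallel.

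Collect on ice, spin at 500 g for five minutes at 4°C, and transfer to polypropylene tubes. Add BHT to about 50 µM to limit oxidation, freeze immediately at -80, and bring them on dry ice. You won't need an evaporator, since that belongs to extraction. Please confirm volume and internal standard addition with us before collecting.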